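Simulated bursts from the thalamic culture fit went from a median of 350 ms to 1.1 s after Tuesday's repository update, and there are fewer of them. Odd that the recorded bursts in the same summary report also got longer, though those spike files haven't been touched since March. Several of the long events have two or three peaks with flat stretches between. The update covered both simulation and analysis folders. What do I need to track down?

Look first for a change in burst detection that merges neighbouring events. The recorded spikes haven't changed, so their longer bursts point to the analysis, and merging would explain the lower count and multiple peaks.

Diff the analysis folder and its config across Tuesday's update. The likeliest culprit is a longer merge gap or maximum interspike interval, followed by a lower threshold for ending a burst, then wider smoothing. Check units and bin width too, since a gap defined in bins grows when the bins do.

For a quick test, run one March file through both versions and plot the burst boundaries over the raster and detection trace. If the flat stretches fall below threshold but remain inside an event, it's the merge rule. If they now sit above it, look at the threshold or smoothing. Should the diff show nothing obvious, use git bisect with that file's burst count.

Then pass the new simulated spikes through the old detector. A median near 350 ms and the old burst count would clear the simulation changes, while any remaining difference belongs in that folder. Hold off refitting until then, and keep the March file as a regression test.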